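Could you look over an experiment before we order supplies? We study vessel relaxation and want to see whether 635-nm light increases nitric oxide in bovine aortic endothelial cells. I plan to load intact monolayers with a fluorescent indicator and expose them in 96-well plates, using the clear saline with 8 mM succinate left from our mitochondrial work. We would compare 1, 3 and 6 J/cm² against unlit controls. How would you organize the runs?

Settle the fuel before comparing doses. With succinate, red light can drive the signal roughly a fifth below control, even in cells that would show a modest rise with pyruvate. You could end up reporting suppression that is specific to your leftover buffer. Simply dropping the succinate may leave no response at all.

First, prepare DPBS three ways: with 8 mM sodium pyruvate, with 8 mM succinate and without substrate. Add 5 µM DAF-FM diacetate and expose at 37°C to about 3 J/cm², with foil-covered controls for each solution on the same plate. This pilot matters because the pattern is known only from a retinal line, its mechanism is unproven, and endothelium may behave differently.

Next, follow fluorescence from the end of exposure for several hours. Work out 100 × (exposed − control)/control for every solution and time. Show the raw readings, as succinate can sharply lower the baseline and exaggerate percentages. Verify the signal using a nitric oxide scavenger and illuminated dye without cells.

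Finally, run your doses at one irradiance, in pyruvate unless the pilot argues otherwise, and base replicate numbers on that buffer alone.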